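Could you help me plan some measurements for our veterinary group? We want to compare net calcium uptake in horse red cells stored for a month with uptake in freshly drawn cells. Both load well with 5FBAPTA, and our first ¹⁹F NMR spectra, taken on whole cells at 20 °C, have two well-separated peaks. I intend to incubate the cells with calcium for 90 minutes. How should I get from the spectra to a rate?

First find out whether those peaks represent all your chelator. In human red cells, roughly a third of the chelated calcium seems to be held in a protein-associated complex that is invisible at 20 °C. Horse cells are also rich in hemoglobin, the suspected partner, so two peaks may understate uptake. The human evidence is limited, however, and you should not borrow its number.

1. Use carbon monoxide-treated cells, sampling both groups before and after incubation.
2. Wash away external calcium and leaked indicator with calcium-free saline, then lyse by freeze-thawing.
3. Run relaxed spectra at 37 °C. Look for a low hump around 7–7.5 ppm, and protect it during baseline correction.
4. See whether it fades at 20 °C and grows in cells given calcium plus ionophore. If so, count its area, P, as calcium-bearing.
5. Quantify chelator per liter of cells, C, with a known potassium 5FBAPTA spike.
6. Evaluate C × (bound + P)/(free + bound + P), and divide its increase by 1.5 hours.

If no hump appears and two peaks account for the whole load, your simpler analysis is adequate.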